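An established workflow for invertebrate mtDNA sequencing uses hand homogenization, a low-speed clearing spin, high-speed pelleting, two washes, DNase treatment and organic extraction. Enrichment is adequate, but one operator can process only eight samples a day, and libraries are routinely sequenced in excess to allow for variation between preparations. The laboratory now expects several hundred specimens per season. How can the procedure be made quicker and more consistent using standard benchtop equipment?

The biggest gain should come from dropping the washes and replacing organic extraction with magnetic beads, while keeping the DNase step, which removes most of the remaining nuclear DNA. One or two batches of 24 a day is a reasonable target.

1. Standardize the input. Use a fixed amount of the same tissue, such as 10 to 20 mg of muscle in 500 µl of cold isolation buffer, and batch fresh and frozen specimens separately.

2. Homogenize in parallel. Try a bead mill with chilled blocks and one steel bead per tube, starting at 15 to 20 Hz for 15 to 30 seconds. Use the gentlest effective setting, since ruptured mitochondria lose their DNA to DNase. A motorized pestle run for a fixed time also works.

3. Spin a full rotor at 4 °C. Clear at 800 g for 5 minutes, transfer a fixed volume well clear of the debris, and pellet at 12,000 g for 10 minutes.

4. Resuspend directly in an isotonic DNase master mix containing magnesium and calcium. Incubate for 20 to 30 minutes at 37 °C, then add excess EDTA before proteinase K lysis.

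5. Purify in a 96-well plate with a multichannel pipette. Lysates can be frozen until a plate is full, and each batch should include a blank.

6. Pool by mitochondrial content. Use mitochondrial and nuclear qPCR for a few species, or a shallow run followed by rebalancing for many. Topping up only the weak libraries removes much of the need for excess sequencing.

Before switching, split about a dozen specimens between the old and new methods and compare yield, mitochondrial read fraction and its spread. Restore one wash if enrichment falls too far.

It is also worth costing no enrichment at all. For small genomes, plate extraction and 1 to 3 Gb of sequencing per specimen is often cheaper once labour is counted, and it suits preserved material better. Long-range PCR is economical for many specimens of a few species.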